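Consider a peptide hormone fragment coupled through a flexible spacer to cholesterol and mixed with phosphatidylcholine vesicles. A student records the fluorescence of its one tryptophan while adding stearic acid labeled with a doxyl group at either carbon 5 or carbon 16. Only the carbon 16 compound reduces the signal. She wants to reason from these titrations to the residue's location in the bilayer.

Quenching reports close encounters, wherever they happen. A probe's effect therefore depends on how its whole range of positions overlaps that of the tryptophan. Equating the stronger quencher with a depth assumes that this range is narrow.

For 16-doxyl it is broad, and probably extends to the interface. Core and surface residues can thus both be quenched, although they lie 1–2 nm apart. A buried residue should usually also meet 5-doxyl. Her pattern consequently fixes no depth, and she needs signals that separate the two locations.

First, acrylamide approaches from water. If the excited state decays at rate 1/τ, quencher at concentration [Q] adds a rate k[Q]. Unquenched over quenched intensity is then

I₀/I = (1/τ + k[Q])/(1/τ) = 1 + Ksv[Q], with Ksv = kτ.

Burial cuts encounters and hence Ksv. She should titrate with and without vesicles, exciting at 290 nm. Surface residues keep most of their Ksv. An untagged control reveals any modest decline unrelated to anchoring.

Second, water relaxes around excited tryptophan and lowers its emission energy. Burial therefore usually shifts the spectrum blue, and often brightens it. Emission staying near 350 nm favors exposure, as does a red shift when vesicles disperse peptide aggregates.

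Third, free peptide would also pass both exposure tests, so binding needs its own signal. With di-8-ANEPPS in the vesicles, she measures R, the 455/525 nm excitation ratio at 670 nm emission. Saturable binding at peptide concentration [P] gives

R/R₀ = 1 + A[P]/(Kd + [P]),

where R₀ is the ratio without peptide, A the maximal fractional change and Kd the apparent dissociation constant.

It follows that binding plus accessibility puts cholesterol inside and tryptophan around the headgroups, whereas burial requires strong protection with matching spectra. Until then, surface placement is provisional. The snorkeling explanation is an inference from limited evidence and leaves the inactive 5-doxyl partly unexplained, so she should verify probe incorporation.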